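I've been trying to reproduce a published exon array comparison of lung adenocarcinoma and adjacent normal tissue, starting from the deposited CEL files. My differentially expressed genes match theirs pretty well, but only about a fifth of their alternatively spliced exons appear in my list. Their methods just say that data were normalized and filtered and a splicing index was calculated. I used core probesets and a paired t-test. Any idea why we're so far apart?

My best bet is that you filtered or summarized differently. Gene estimates average over many probes and tolerate different pipelines, whereas an exon call usually rests on four probes and is very sensitive to both choices. A fifth is unsurprising, and your gene-level agreement suggests the samples and labels are right.

I'd work through these in order.

1. Detection filters may differ. Try DABG p < 0.05 in at least half of one group, require gene expression in both groups, and drop cross-hybridizing probesets. Try it without those filters too, since their list may include artifacts of large expression changes.

2. Summarization may differ. With PLIER for exons and IterPLIER for genes, gene changes tend to exceed exon changes, which distorts the splicing index while leaving the gene list much the same. Suspect this if either list has nearly all exons skipped in up-regulated genes and included in down-regulated ones. Try that pairing to reproduce their list, but use RMA at both levels for your own conclusions, since it avoids this bias. Both are available in Affymetrix Power Tools, and the deposited sample records often name the method even when the paper doesn't.

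3. They may have used extended or full probesets, or another annotation release. Calculate overlap only among exons you both could have tested, matching probeset IDs or coordinates on the same genome build.

4. Their statistics may differ. Your paired test suits matched tissue, but they may have used an unpaired test, MiDAS or a magnitude cutoff. Try absolute log2 splicing index thresholds of 0.5 and 1, and compare lists of equal length.

The quickest diagnostic is to trace their reported exons through your pipeline. If they were never in your input, it's annotation, and if they were removed, it's filtering. If they have the same direction and similar size but miss significance, it's the statistics. If the effects themselves disagree, look at summarization and sample exclusions. Any exons they validated by RT-PCR make the best positive controls.

If a few reruns don't close the gap, ask the authors for their script and filtered probeset list. Failing that, keep your own documented analysis and check the candidates in TCGA SpliceSeq's lung adenocarcinoma data, since independent replication matters more than matching their list.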